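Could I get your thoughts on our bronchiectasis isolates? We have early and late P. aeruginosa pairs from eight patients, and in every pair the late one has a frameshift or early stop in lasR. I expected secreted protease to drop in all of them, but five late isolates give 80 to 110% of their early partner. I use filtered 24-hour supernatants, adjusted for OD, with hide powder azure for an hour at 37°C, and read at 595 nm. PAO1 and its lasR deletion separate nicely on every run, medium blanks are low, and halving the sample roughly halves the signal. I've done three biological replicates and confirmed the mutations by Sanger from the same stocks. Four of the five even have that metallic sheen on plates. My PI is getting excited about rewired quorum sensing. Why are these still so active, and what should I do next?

My first suspect is the substrate. Hide powder azure measures bulk proteolysis, and clinical lasR mutants can read normal on it despite losing most of their activity against casein and elastin. Proteases outside LasR control may supply the signal, though that is uncertain. A clean PAO1 pair doesn't validate the assay for other backgrounds.

Your PI could still be right, since RhlR can sustain LasB elastase without LasR in chronic airway isolates. Those five early partners may also already be weak producers. The sheen reflects HHQ accumulation, which supports LasR loss without demonstrating rewiring. I'd work in this order:

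1. Replot your existing data as activity per OD beside PAO1 and its lasR deletion. If both partners sit near the deletion, there was little activity to lose. Compare growth too, as OD adjustment can flatter slow growers.

2. Retest all pairs on casein and elastin, and base your calls on those. Put 30 µL supernatant on a 6 mm disk on skim milk agar and measure clearing after 16 hours at 37°C, against dilutions of the early partner. For elastin Congo red, which is much more selective for LasB, shake 100 µL supernatant with 10 mg substrate in 900 µL of 100 mM Tris, 1 mM calcium chloride, pH 7.5, for 6 to 18 hours at 37°C, then spin and read at 495 nm. Include early stationary and 24-hour supernatants, because LasR-independent expression is often delayed.

3. If both are low, score the isolate as reduced, whatever the hide reading. If only elastase is low, AprA or protease IV may remain. Repeat the casein assay with 10 mM EDTA, which inhibits AprA and LasB, and separately with 1 mM TLCK, which inhibits protease IV (use azocasein, as EDTA itself clears milk). Use supernatant mass spectrometry if that is ambiguous.

4. If elastase is retained, measure C4-HSL with a biosensor and lasB and rhlA transcripts by RT-qPCR. Rewiring predicts higher levels in the five than in your three low-activity late isolates.

5. If that fits, the decisive test is to delete rhlR in two or three active late isolates and complement it. Loss and restoration of elastase activity would justify the rewiring claim. If they resist genetics, try quenching the signal with AiiA lactonase.

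Meanwhile, sequence the pairs' genomes to confirm that each is one lineage and look for compensating mutations. Check mexT in particular, since its inactivation can restore Rhl activity in PAO1 lasR mutants.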